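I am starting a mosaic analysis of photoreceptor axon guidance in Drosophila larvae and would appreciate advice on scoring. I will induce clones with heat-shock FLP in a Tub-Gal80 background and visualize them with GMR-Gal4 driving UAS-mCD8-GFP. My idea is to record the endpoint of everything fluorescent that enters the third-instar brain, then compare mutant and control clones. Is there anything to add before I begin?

Plan on seeing one fluorescent bundle that belongs to no clone. Tub-Gal80 is not expected to keep Bolwig's nerve dark with this driver, so recording everything would assign the larval optic nerve's deep endpoint to a retinal axon.

First image your full genotype without heat shock, since the pattern is only thinly documented. Learn the nerve's course from near the mouth hooks, across the disc and down the optic stalk into the brain. Then set it aside in every experimental stack, and record endpoints only for axons connected to labeled cell bodies in the disc.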